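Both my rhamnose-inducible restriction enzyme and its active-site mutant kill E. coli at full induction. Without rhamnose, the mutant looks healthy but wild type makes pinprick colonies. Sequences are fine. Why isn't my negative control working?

Your mutant probably still binds DNA. Active-site mutations in restriction enzymes often abolish cutting while preserving tight recognition, so at full induction the protein can coat chromosomal sites and obstruct replication and transcription. Your uninduced plates suggest the control is working at low expression: leaky wild type is enough to make cells sick, while the mutant is tolerated.

The next possibility is residual cleavage or nicking, which matters when there is a lot of protein. A second catalytic substitution should reduce that. Less likely is general toxicity from overexpression or aggregation, which calls for lower expression.

I'd retransform both plasmids and keep them on 0.2% glucose to suppress the leak. Wash out the glucose, then spot tenfold dilutions on plates with glucose, no sugar, and rhamnose from 0.0005% to 0.2%, alongside empty vector. Use the lowest level that kills wild type and spares the mutant, and check by western that the mutant is expressed there. Rhamnose titration can be uneven in strains that consume it, so if you find no useful window, weaken the ribosome binding site or use a lower-copy vector.

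The most informative test of the cause is to express the cognate methyltransferase before introducing the mutant, in a host lacking methylation-dependent restriction, such as DH10B. Rescue means the toxicity depends on recognition sites, through either binding or cutting. If cells still die although their DNA resists digestion, suspect nonspecific binding or overexpression. To distinguish binding from cutting, incubate purified mutant with supercoiled plasmid and magnesium, and look for nicked or linear products. SOS induction won't settle it, because stalled forks trigger that too.

If you need a control that survives full induction, add a mutation that disrupts DNA binding. Also avoid propagating any large colonies from the wild-type plates, since they are likely to have inactivated the enzyme, even if your original plasmid sequenced correctly.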